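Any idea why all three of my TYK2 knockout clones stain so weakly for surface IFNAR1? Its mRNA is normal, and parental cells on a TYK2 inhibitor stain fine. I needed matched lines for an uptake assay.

This is most likely a real consequence of losing TYK2. The protein binds the cytoplasmic tail of IFNAR1 and holds the receptor at the surface by limiting its internalisation and degradation. That job doesn't need kinase activity, so inhibited cells keep their receptor while knockouts lose it despite normal mRNA. Three clones agreeing makes a clonal accident unlikely, and more clones would probably look the same.

For matched lines, I'd reconstitute one or two clones with wild-type TYK2, kinase-dead TYK2 (K930R is the usual human mutant) and empty vector. Both proteins should restore surface IFNAR1, which also confirms the explanation. Use a modest promoter, sort pools for similar surface staining, and check that TYK2 levels are near parental. Measure phospho-STAT after 15 to 30 minutes of IFN-alpha too, since kinase-dead TYK2 can still support some signalling through JAK1.

For a quick check first, transiently express TYK2 with a fluorescent marker and stain about 48 hours later, looking for recovery in the marked cells. If wild-type TYK2 is expressed but doesn't rescue, blot for total IFNAR1 and repeat the staining with all lines at the same density, using enzyme-free detachment if they're adherent.

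If you only need to know whether TYK2 activity affects uptake, parental cells with inhibitor or vehicle are already your best matched pair, provided the dose blocks signalling. A kinase-dead knock-in takes longer, but is the better option if you need a genetic comparison at endogenous expression.

If the assay follows IFNAR1 or interferon, express uptake as a fraction of each line's starting surface signal, with a 4°C control and an acid strip or quench to separate bound from internalised label. The knockouts may be too close to background to give a reliable rate.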